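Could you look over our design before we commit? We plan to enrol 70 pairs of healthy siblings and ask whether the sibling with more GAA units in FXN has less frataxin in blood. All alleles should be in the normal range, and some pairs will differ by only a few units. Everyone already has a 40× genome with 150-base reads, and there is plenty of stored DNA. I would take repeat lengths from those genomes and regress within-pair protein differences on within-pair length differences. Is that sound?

Most people would start by running HipSTR or ExpansionHunter, since normal alleles fit within a read. At this Alu-embedded repeat, however, both are unreliable for longer normal alleles, and calls can disagree with long-read amplicons in roughly two-thirds of carriers. HipSTR often returns just the short allele. A shortage of reads spanning the longer one is a likely reason.

Pairing does not protect you. If siblings share a short allele and one also carries a long allele that goes unreported, an informative pair can look identical. Keep the design, but change the measurement.

1. Use the genomes to assign SNP haplotypes around FXN.
2. Amplify the repeat by long-range PCR in all 140 people, and check the products on a gel. Including everyone matters most, because retesting only those with long calls would leave the hidden carriers untouched.
3. Purify the products and sequence them by nanopore. Aim for about 3,000 reads through the repeat per person. That supports a consensus for both alleles, though the minimum is unknown.
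4. Process every run with the same basecalling model, so that a software change cannot pass for a sibling difference.
5. Call lengths with TRGT and look at individual reads, particularly where a call conflicts with the gel or haplotype.
6. Size a subset independently by calibrated capillary fragment analysis, covering short and long alleles and using the same repeat boundaries. Extra reads cannot remove systematic bias, so do this before describing any count as exact.

This will cost DNA, money and bench time, but your question turns on a few units and on seeing both alleles. Budget for amplicons from both members of every pair, and run the regression on those lengths.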